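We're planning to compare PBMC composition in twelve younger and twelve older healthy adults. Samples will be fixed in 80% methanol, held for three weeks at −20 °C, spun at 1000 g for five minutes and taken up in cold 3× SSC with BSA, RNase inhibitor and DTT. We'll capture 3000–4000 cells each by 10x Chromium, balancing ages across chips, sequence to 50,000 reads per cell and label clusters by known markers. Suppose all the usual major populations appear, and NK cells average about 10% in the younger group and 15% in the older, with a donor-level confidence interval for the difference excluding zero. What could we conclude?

Let's follow the cells from tube to cluster. Methanol changes their buoyancy and stickiness, so we could lose some types preferentially during the spin. But a loss shared by both groups would shift both percentages while preserving the direction of the difference. To turn 10% into 15%, we would need NK recovery relative to other cells to be about 1.6 times higher in older donors. With identical processing and ages balanced across chips, we have little reason to expect that.

Could we instead be losing markers and mislabelling cells? Cold SSC with RNase inhibitor protects RNA well, and the major populations all appear. Cytotoxic T cells do accumulate with age and share NKG7 and GNLY with NK cells, but we can separate them at cluster level using CD3D, CD3G, KLRF1 and NCAM1. At this depth, with roughly 300–600 NK cells per donor, mislabelling enough to explain a third of the older group's NK cells is unlikely.

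We can therefore conclude that NK cells make up a larger share of PBMCs in the older group, by about five percentage points as measured, consistent with known immune ageing. This is a cross-sectional difference in proportion, and we would need blood counts to claim more NK cells per microlitre.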